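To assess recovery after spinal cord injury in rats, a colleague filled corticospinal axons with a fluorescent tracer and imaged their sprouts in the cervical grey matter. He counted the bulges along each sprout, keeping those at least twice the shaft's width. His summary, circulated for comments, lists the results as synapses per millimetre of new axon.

The summary claims more than the tracer shows. A bulge can be a synaptic bouton, a pocket of mitochondria or an empty thickening. Wider bulges may be synaptic more often, but his width rule cannot certify them, and it overlooks any synapses on unswollen axon. The true density could therefore lie on either side of his figure.

He should not borrow a factor from mouse cortex. Even there the evidence is mixed across labs, with the roles of pathway and technique unresolved, and it may not carry over to rat sprouts.

To check, he should relocate imaged sprouts in volume electron microscopy and examine both bulges and shafts. Synaptic bulges divided by all counted bulges gives p. Optically detected presynaptic sites divided by all presynaptic sites gives s. His density multiplied by p / s then estimates bouton density, with an interval reflecting both fractions and variation among rats.

If that is impractical, he should relabel the results as raw varicosity density and show how the estimate moves across stated assumptions for both fractions.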